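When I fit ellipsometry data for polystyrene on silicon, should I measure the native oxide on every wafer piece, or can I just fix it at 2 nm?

You don't need to measure every piece. I'd measure the oxide once per wafer, on a bare piece cleaned the same way as your samples, and fix that value in the fits. It takes a couple of minutes and is better than assuming 2 nm, since native oxide usually fits at about 1 to 2 nm, depending on its history. Pieces from one wafer typically agree to within a tenth or two of a nanometre.

Whether 2 nm is good enough depends on your film thickness. Oxide and polystyrene have similar refractive indices, about 1.46 and 1.59, so any error in the oxide goes almost one for one into the polymer thickness. Being off by 0.5 nm is only 0.5% of a 100 nm film, but 5% of a 10 nm film. For routine films above about 50 nm, fixing it at 2 nm is fine. Below about 20 nm, or if you're after small changes in index or density, measure each piece before coating and return to the same spot.

For the bare piece, use tabulated silicon and oxide optical constants and fit only the thickness, at angles such as 65, 70 and 75 degrees. Then add a Cauchy layer for the polystyrene, fitting above about 400 nm, where it's transparent. Don't let the oxide and polymer thicknesses float together, because the fit can't reliably separate them. For very thin films, fix the polymer index too, using the value from a thick film.

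Measure the reference soon after cleaning, as adsorbed water and organics read as a few extra tenths of a nanometre. Recheck it whenever you change the cleaning, since plasma, UV ozone and piranha can all alter the oxide slightly. If you've already coated everything, an offcut from the same wafer, cleaned the same way, will do.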